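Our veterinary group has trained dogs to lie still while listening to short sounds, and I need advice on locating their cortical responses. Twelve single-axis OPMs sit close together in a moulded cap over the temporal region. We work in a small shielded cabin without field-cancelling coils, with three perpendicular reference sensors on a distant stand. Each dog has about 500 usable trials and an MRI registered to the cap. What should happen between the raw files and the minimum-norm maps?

Plan on two analyses, one with first-order homogeneous field correction (HFC) and one without, and treat the corrected one as your working default. HFC subtracts whatever looks uniform across the cap, including some brain field, so peaks may fall by around half. Rejecting it for that reason would be a mistake. References alone can leave enough interference to misplace a source, and HFC may cut that far more than it cuts the response.

Begin with mains notches and a band-pass such as 3–150 Hz. Take out bad channels before their noise can be mixed into the rest, then regress the references from every cap channel.

Next, build N, an n × 3 matrix of the sensors' unit orientations. Multiply the recordings by M = I − N pinv(N), and change the lead field from L to ML so that the source model expects the reduced signal. This costs three dimensions, whereas second order would cost eight, too many for your cap. Cut epochs, estimate covariances and whiten at rank n − 3. Produce the uncorrected analysis from exactly the same channels and trials.

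Base your choice on signal-to-noise ratio, calculated at the sensors and in source space as |peak mean − baseline mean| / baseline standard deviation. Use the same peak window and pre-sound baseline in both versions. HFC earns its place if the ratio climbs across dogs and the maximum remains believable for auditory cortex. If possible, reserve separate trials for the values you publish.

Before trusting a location, plot lead-field norms over the cortex. Where sensitivity is poor, particularly at the cap's rim, tiny effects can look statistically convincing.

This advice rests on limited human evidence. A beamformer may gain little, and HFC can backfire in a quiet cabin or when almost parallel sensors cover a single field lobe. To check the geometry, calculate ‖Ml‖/‖l‖ for the auditory lead field l. You want it to be larger than the surviving fraction of baseline noise.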